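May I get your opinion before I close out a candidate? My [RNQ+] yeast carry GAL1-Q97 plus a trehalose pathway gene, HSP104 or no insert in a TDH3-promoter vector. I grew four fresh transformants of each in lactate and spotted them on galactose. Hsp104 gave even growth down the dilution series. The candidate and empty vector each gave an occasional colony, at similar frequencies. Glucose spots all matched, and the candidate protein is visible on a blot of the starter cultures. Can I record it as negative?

Yes, record it as showing no suppression under these conditions. Direct spotting can hide a suppressor when it and Q97 are both switched on by galactose, because aggregation gets ahead of protection. That is when an overnight galactose preculture helps. Your TDH3 promoter is constitutive, and the blot shows that the candidate protein was there before Q97 was induced. It has already had its head start, so your usual procedure is appropriate.

Finish the analysis in the ordinary way. Photograph the plates at the same incubation time, use the matching glucose spots to document loading, and compare candidate with vector at each dilution for all four transformants. The even Hsp104 growth shows that your assay can detect rescue. The occasional colonies are no more frequent with the candidate than without it, so it is reasonable to treat them as background escapers.

Put the colony counts and the blot in your record, state the promoter and growth conditions, and move on to the next gene.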